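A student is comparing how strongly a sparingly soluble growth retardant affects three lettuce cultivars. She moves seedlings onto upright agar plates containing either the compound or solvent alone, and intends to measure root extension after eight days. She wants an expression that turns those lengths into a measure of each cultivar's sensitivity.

A root's final extension is the sum of its daily gains. Let a control root gain c(d) on day d, and a treated root gain R(d) × c(d). Dividing the totals gives:

Endpoint ratio = Σ[R(d) × c(d)] / Σc(d).

This is an average of R, weighted by control growth. It represents sensitivity well when R is steady. But a poorly soluble compound may stop acting, perhaps by precipitating. Suppose it halves growth for two days and then does nothing. With constant control growth, the ratio is (2 × 0.5 + 6)/8, so 50% inhibition looks like about 12%. Cultivar differences shrink likewise, and further still if roots accelerate with age.

The remedy is to recover the separate terms. Mark tips at transfer and every 24 hours, trace between marks, and calculate for each cultivar:

R(d) = mean treated gain on day d / its mean solvent gain on day d.

If R climbs towards 1, compare all cultivars over the same days before recovery. Rapamycin can fade this way in Arabidopsis, though evidence is limited. Plotting R will show whether this retardant does.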